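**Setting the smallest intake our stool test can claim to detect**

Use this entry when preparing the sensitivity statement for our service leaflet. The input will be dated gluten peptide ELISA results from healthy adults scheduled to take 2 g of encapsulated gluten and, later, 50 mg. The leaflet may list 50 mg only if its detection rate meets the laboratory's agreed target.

1. Date positives from both doses, because peptides from 2 g occasionally resurface about a week later at small-dose levels.
2. Label the 50 mg result "indeterminate, possible carryover" if all its positives fall within the larger dose's provisional eight-day window. Intervening negatives do not prove clearance.
3. Compute the rate with these cases as hits, then as misses, since their source is unknown.
4. List 50 mg if both rates meet the target. Otherwise, leave it off the leaflet.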